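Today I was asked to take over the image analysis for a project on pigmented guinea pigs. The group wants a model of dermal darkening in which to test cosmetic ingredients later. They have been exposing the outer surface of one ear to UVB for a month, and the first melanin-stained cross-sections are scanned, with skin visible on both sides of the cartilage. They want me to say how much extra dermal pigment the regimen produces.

Images like these come from lighting one side of a thin, living organ and cutting through both, so every section seems to include untreated skin. I cannot assume it does. In C57BL/6J mouse ears, repeated UVB can lower dermal melanin on the far side as the near side darkens, leaving the sum about normal. That evidence is from a single laboratory, and guinea pigs may differ, so I need to measure it here.

I will request matched sham-exposed animals, with shared staining runs and thresholds. The opposite ear is only a secondary control because systemic effects could reach it. For each animal I will average dermal melanin area per millimeter of ear, separately by surface. Then I will divide treated means by sham means for the outer dermis, the inner dermis and their sum, each with a confidence interval.

If the inner dermis fell to 80% of sham, even a baseline-adjusted outer-to-inner ratio would run 25% too high. I will tell the group that their model adds dermal pigment overall only if the sum rises.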